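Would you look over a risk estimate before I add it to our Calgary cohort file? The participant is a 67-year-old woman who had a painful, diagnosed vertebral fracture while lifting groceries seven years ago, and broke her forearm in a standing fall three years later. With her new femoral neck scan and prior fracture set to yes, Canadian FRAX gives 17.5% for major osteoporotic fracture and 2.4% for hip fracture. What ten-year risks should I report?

These scores come from a calculator that never asks where or how often bones broke, so it underestimates histories like hers. With two or more fractures over two years old, multiply major fracture probability by 1.3 and hip probability by 1.7. Report approximately 23% and 4.1%, now above the usual 20% and 3% thresholds.

Her vertebral fracture alone would warrant only the 1.3, which you shouldn't apply again. An isolated old hip fracture would warrant no change. File the original scores too, since these factors have only been validated internally.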